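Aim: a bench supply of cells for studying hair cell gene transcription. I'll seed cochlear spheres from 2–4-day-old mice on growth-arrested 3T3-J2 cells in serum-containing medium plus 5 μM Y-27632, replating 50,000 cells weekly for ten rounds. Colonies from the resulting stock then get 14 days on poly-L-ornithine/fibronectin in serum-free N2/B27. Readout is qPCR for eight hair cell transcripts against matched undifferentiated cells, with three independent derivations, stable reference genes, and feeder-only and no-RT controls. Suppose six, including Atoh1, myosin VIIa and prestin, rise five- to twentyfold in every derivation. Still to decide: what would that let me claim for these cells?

I could claim that, after ten rounds of expansion, these cells reproducibly upregulate several hair cell genes under differentiation conditions, making them a usable supply for studying that transcription.

Could passaging have erased this ability? The cells tested come from the final stock, so the five- to twentyfold rises show directly that it survives. Three independent derivations establish reproducibility, matched undifferentiated cells and stable reference genes anchor the fold changes, and the feeder-only and no-RT controls check for feeder transcripts and genomic DNA.

I'll word it as induction of six of eight hair cell transcripts, including Atoh1, myosin VIIa and prestin, at the population level, and bank the stock at this passage.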